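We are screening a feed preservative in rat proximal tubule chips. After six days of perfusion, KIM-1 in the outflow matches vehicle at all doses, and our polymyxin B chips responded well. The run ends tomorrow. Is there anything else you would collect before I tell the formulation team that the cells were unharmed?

Yes, measure death and delivery. In human chips, KIM-1 can stay flat at ten times a cell-killing dose while polymyxin B raises it, so that control cannot clear your preservative. Evidence is sparse, so check your rat cells directly.

Stain every chip with calcein AM, ethidium homodimer-1 and Hoechst 33342. Count at least three random regions per tubule, and compare viability, 100 × (nuclei − dead cells) / nuclei, against vehicle. Measure preservative and metabolites in inlet medium, outflow and lysates by LC–MS/MS. Report no detectable injury only if viability holds and exposure is confirmed.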